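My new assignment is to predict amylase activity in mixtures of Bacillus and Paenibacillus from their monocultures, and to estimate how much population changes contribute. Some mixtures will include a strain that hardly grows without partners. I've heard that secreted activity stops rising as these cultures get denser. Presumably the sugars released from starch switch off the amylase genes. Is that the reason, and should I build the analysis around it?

I'm treating an explanation as though it were the observation. Activity does level off or stay flat with rising counts in most of these species. Repression by starch products would account for that, but so would final colony counts being a poor measure of the biomass that produced the enzyme. A plateau can't tell me which, if either, is responsible.

The practical consequence is firm. Multiplying monoculture activity per cell by coculture counts gives several times the error of adding monoculture rates. My main prediction will therefore be the unweighted sum, which works well for Bacillus mixtures whose members grow independently.

For the population question, I need a curve describing each species. I'll grow each alone with 0 to 10% of its partners' spent medium, passed through a 30 kDa filter and checked for absence of amylase activity. Then I'll fit V(n) = un/(K + n), with n for density, u for the plateau and K for the half-saturation density. A flat series won't fix K, so there I'll take half the lowest density as an approximate upper limit and average the activities for u. I must watch for spent medium boosting activity, which can push u too high.

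Next I'll total the curves at coculture densities and subtract their total at monoculture densities. That is my population effect. I'll list observed activity minus the coculture curve total separately, since the two can offset each other. That remainder would only hint at altered secretion. The curves beat per-cell scaling comfortably, but the simple sum remains the better predictor.

The rescued strain defeats all three approaches. The sum falls short, the curves overshoot, and per-cell error can be hundreds of times that of the sum.

I'll leave gene regulation out of the model, predict with the sum, use curves for population effects, and assay the rescued strain's mixtures directly.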